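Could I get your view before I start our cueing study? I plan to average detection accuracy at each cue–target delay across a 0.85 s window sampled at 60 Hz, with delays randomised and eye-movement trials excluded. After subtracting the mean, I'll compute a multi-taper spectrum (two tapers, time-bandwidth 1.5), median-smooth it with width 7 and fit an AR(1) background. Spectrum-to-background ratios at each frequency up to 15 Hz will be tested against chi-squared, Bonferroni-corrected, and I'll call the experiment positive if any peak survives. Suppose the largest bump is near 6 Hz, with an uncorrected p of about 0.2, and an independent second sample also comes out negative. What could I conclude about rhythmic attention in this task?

The first thing I notice is Bonferroni, because neighbouring frequencies in a multi-taper spectrum are correlated, which makes it somewhat conservative. Would false discovery rate correction reveal something you had missed? Your 0.85 s window gives a frequency spacing of about 1.2 Hz, so there are roughly twelve tests up to 15 Hz and a Bonferroni threshold near 0.004. False discovery rate correction can be more generous when several frequencies have small p-values, so the choice could matter for borderline peaks.

But your best bump has an uncorrected p of about 0.2. It would fail at 0.05 with no correction at all, and neither procedure can make it significant. Across a dozen frequencies, a bump that size is entirely ordinary under the background model. The correction therefore has no bearing on this outcome, and the second negative sample points the same way.

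I'd conclude that, in two independent samples, you found no evidence that detection accuracy oscillates at frequencies up to 15 Hz beyond what an aperiodic AR(1) background would produce. I wouldn't describe the 6 Hz bump as a trend or a hint of theta. Attention may still change with time after the cue, and the result applies to rhythms large enough to detect and consistently timed to that cue. Within that scope, it is a replicated negative result, and I'd report it as one.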